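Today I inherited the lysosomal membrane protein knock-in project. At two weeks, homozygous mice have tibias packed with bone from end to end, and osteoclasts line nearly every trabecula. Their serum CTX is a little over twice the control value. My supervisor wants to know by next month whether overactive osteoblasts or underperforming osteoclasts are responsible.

I should grow osteoclasts from mutant and littermate spleens and measure how much bone they excavate. Every line like this needs that test, and these tibias offer hardly any marrow. My serum result could occur with nearly inactive cells, probably through sheer numbers. Normalizing to TRAcP 5b won't settle it, since the mutation might block that enzyme's secretion too. I'll calculate pit area per osteoclast, mouse by mouse. If cells differentiate but the mutant/control ratio's confidence interval sits under my prechosen margin, I'll report failed resorption despite the CTX.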